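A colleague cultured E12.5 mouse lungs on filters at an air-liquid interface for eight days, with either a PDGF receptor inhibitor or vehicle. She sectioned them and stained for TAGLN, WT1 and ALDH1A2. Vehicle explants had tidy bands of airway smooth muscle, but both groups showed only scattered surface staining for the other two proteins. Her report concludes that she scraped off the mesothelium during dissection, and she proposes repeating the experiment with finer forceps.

These slides do not establish dissection damage. WT1 and ALDH1A2 can both lose their embryonic patterns in ordinary cultures of this age, even on the side facing the air, so their agreement does not prove that cells are gone. She should withdraw the damage score and report the mesothelium as not assessable. Because this behavior is only thinly documented, she should also stain uncultured E14.5 lung beside her vehicle sections. A clean outline there alone would implicate culture. Her TAGLN comparison can proceed, but finer forceps are unlikely to restore the outline.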